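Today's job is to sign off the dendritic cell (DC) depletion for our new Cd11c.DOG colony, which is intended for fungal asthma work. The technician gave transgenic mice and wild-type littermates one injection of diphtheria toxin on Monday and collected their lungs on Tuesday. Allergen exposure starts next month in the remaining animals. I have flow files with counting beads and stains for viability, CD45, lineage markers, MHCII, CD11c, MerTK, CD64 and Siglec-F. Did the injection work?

I should decide first whether a total DC count can answer this. It can mislead when CD11c-directed dosing runs for days in inflamed lung, because CD64+ inflammatory DCs may build up and hide the disappearance of conventional DCs. But these mice had one injection, were sampled a day later and never met the allergen. There was no ongoing inflammation or prolonged dosing to produce that offset. The ordinary total is the right readout, and the existing panel will do.

I'll begin by checking acquisition stability and compensation, then gate live, single CD45+ cells. I'll remove lineage-positive cells and separate macrophages using MerTK and CD64 together, with Siglec-F and CD11c to identify the alveolar ones. From what remains, I'll draw the MHCII+CD11c+ gate on wild-type samples and apply it unchanged to every file.

For absolute numbers, I'll divide DC events by bead events, multiply by the number of beads added, and divide by the fraction of the lung that was stained. Percentages alone could shift as other cells are lost.

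Depletion is then 1 − (mean transgenic DC count / mean wild-type DC count). Both groups received toxin, so the comparison is fair. I'll plot individual animals as well, since a missed injection or a wrong genotype could disappear into an average.

Alveolar macrophages give me a second check within the same files. They express CD11c and should also be reduced.

If total DCs are clearly down, I'll sign off. If they aren't, I'll take that at face value and review genotyping, dose calculations, toxin storage and injection records. I have no reason to order more antibodies for this question.

My note will specify that the result covers unchallenged lung one day after a single dose. The asthma cohort will need its own verification under its own dosing schedule.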